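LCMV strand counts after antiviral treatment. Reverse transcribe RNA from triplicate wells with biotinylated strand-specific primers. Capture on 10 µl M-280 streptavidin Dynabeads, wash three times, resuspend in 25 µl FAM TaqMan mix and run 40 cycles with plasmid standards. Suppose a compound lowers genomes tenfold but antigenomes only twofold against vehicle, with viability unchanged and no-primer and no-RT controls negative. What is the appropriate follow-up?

The beads go into the PCR with the captured cDNA, where they could dim the FAM signal or delay amplification. That could offset absolute copy numbers read against bead-free plasmid standards. However, treated and vehicle samples carry the same amount of beads, and each strand is compared with its own vehicle control, so a constant offset cancels. A tenfold fall is about 3.3 cycles and a twofold fall is one cycle. To create that gap, the beads would have to add more than two cycles specifically to the treated genome reactions, and there is no reason for them to do so. A modest loss of efficiency would alter the exact fold changes while preserving the pattern.

The negative controls argue against primer-independent cDNA and DNA carryover, and unchanged viability argues against simple cell loss. The result can be read as a preferential reduction in genome accumulation.

The appropriate follow-up is to locate the affected step. Run a dose response and a single-cycle time course of both strands with the same assay, measuring infectious titre alongside. Include addition of the compound after entry, to separate an effect on RNA synthesis from reduced entry or spread. Because antigenomes are the templates for new genomes, an early lag in genomes while antigenomes accumulate almost normally would point to impaired copying of antigenome into genome. A minigenome assay can then test whether the compound acts on the viral RNA synthesis machinery.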